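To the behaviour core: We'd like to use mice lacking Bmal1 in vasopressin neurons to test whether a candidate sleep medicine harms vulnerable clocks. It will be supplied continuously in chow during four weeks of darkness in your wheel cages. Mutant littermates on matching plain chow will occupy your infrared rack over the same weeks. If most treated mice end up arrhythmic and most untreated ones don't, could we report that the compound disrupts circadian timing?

From the core: Daily dosing can act as a time cue, which is the first thing most people would query, but delivery in chow avoids scheduled handling.

We'd look instead at how the groups are allocated, because each has its own kind of recorder. Whether a precarious rhythm appears to last can vary with the assay alone, and any such variation gets credited to the treatment.

In your design, the drug goes with wheels and the control diet with infrared. For this line, that is likely to count against the drug. Without any treatment, these mice usually remain weakly rhythmic under infrared, whereas most can lose their wheel rhythm after roughly 10–20 days in darkness. A harmless compound could give exactly the outcome you describe, and be abandoned for it.

You therefore couldn't make that claim, nor defend it on the grounds that exercise ought to have helped the treated mice. It isn't known why the assays disagree, or whether wheels themselves are responsible, and experience elsewhere is mixed. You'll need to check the untreated baseline here.

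Please randomise both diets within each rack, and let us add motion sensors to the wheel cages. Keep the four weeks, and include some normal littermates to confirm that seven-day windows detect a rhythm. We'll run chi-square periodograms on each animal's first and final weeks, and check that the medicine leaves enough running to score. Judge the compound only against untreated mutants with the same housing, readout and week.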